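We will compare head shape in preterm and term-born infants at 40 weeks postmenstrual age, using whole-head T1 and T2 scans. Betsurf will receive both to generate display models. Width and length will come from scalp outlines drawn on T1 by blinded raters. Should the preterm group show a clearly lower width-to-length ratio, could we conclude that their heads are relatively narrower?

I paused at two images feeding one boundary search, since an input that shows an edge poorly can probably draw the fit away from where the clearer input puts it. In newborns, adding T2 to Betsurf can nearly double the mean outer scalp error, and measurements from such surfaces could misstate head shape.

For that to matter, however, the measured outline must come from the joint fit. Yours is drawn by hand on T1, so T2 has no way to move it. The conclusion would stand: the preterm infants in this cohort have narrower heads for their length. Proceed as written, and report the difference with its confidence interval.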